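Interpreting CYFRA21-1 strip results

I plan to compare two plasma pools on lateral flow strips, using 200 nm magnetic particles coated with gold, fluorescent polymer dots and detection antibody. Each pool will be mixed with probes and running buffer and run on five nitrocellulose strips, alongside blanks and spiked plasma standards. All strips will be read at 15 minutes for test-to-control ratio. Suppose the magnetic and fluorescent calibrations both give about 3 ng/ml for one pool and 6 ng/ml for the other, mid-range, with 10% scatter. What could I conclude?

You could conclude that the second pool contains about twice as much CYFRA21-1 as the first, roughly 6 versus 3 ng/ml.

With 10% scatter and five strips per pool, the standard errors are roughly 0.13 and 0.27 ng/ml, so the 3 ng/ml difference is about ten times its own standard error. Both values lie mid-range, where the calibration is most dependable, and the plasma standards account for the sample matrix. Agreement between the magnetic and fluorescent readings adds confidence that the bound probes were measured correctly.

Probes may still be migrating and binding at 15 minutes, but the assay does not need to reach an endpoint. Your standards are read at the same time, so incomplete development is already built into the calibration. To produce a false twofold difference, the pools would have to develop at markedly different rates, which is unlikely for plasma run in the same buffer on the same strips, especially with normalisation to the control line. Report the two concentrations with their scatter and the 15-minute reading time.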